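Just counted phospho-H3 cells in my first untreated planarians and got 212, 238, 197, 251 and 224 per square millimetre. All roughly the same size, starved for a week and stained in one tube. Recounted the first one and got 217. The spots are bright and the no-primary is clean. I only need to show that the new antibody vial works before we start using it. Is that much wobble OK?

Yes, that's fine, and I'd start using the vial. Your counts average 224 per square millimetre with a standard deviation of about 21, giving a coefficient of variation of roughly 9%. That is tight for mitotic counts in separate planarians, even when they're matched for size and starvation.

Your recount differed by only about 2%, which suggests that most of the spread comes from the animals themselves. Bright spots, consistent counts and a clean no-primary control are what you want from a new vial of an established antibody, so there's no need for more animals or a repeat stain.

A few things will make the real experiments easier:

- Record the lot number, dilution and imaging settings, and save a representative image as a benchmark for the next vial.
- Store the antibody as the supplier recommends, in small aliquots if it's kept frozen.
- Keep size, starvation time and counting rules consistent, since feeding in particular raises mitotic counts. Include untreated animals in each staining run.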